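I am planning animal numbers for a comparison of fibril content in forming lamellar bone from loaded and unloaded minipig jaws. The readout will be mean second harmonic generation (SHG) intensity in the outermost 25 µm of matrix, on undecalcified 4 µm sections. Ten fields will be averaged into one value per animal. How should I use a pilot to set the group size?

Pseudoreplication is already dealt with, because each animal contributes one value. However, your sampling window may straddle unlike layers. If they give different amounts of signal per unit of structure, the mean follows their proportions, and replication only makes that bias more precise.

Your strip can contain both osteoid and mineralized bone. Limited evidence from sheep indicates that deep osteoid is the brighter of the two while having far fewer fibrils, possibly through attenuation by mineral. Should minipigs match, a wider fibril-poor layer would register as a gain in fibrils.

Use the pilot to test this first. Map mineral on the very sections used for SHG, register by osteocyte lacunae, and separate osteoid, mineralization gradient and mature bone. For adjacent areas of similar lamellar orientation, divide background-subtracted osteoid intensity by background-subtracted bone intensity. If the ratio exceeds one, the pooled strip is misleading. Estimate variation between animals for each layer separately, and size any test of fibril content on transmission electron microscopy measurements.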